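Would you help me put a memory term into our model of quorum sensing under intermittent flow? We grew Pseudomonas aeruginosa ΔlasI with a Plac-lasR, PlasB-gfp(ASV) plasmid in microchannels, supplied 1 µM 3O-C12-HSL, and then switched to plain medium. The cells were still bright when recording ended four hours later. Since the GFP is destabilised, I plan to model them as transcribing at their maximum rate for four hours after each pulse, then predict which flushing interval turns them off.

Your four-hour recording may be shorter than one half-life of the reporter. GFP(ASV) can take around six hours to halve in this species, so cells can stay bright after transcription stops. The evidence is limited and labs differ, so measure this before assigning any memory.

Place induced cells in buffer lacking nutrients and signal, and fit F(t) = A·exp(−kt) + background. Repeat the channel washout overnight while measuring growth rate µ. Using background-subtracted intensity per cell area, estimate production as dF/dt + (k + µ)F. Only production that outlasts channel clearance and GFP maturation supports a memory term. Base your flushing interval on that duration.

Your assumed maximum also needs testing. Expose uninduced cells for at least six hours to solvent and a logarithmic series from 1 nM to 10 µM or beyond. Find the plateau, then resolve the midpoint with extra doses.

Keep your present host for this work. Plac-lasR alone may yield no detectable receptor activity, so a lasR deletion would first require proof of complementation.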